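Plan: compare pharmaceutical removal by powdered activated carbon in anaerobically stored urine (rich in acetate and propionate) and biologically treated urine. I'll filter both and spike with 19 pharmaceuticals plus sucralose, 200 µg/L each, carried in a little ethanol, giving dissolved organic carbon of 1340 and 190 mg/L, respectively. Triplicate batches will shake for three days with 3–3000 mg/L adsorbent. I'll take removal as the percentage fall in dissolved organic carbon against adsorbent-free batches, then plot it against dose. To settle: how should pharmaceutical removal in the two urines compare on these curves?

First, how much of the measured carbon belongs to the spike? Twenty compounds at 200 µg/L total 4 mg/L, or roughly 2 mg/L of carbon. That is about 0.15% of the dissolved organic carbon in stored urine and 1% in treated urine. Even complete removal would be lost within ordinary analytical scatter of a few percent.

The curves will therefore follow the background organics and ethanol. Acetate, propionate and ethanol adsorb poorly, so stored urine should show a small percentage fall even at doses that remove most of the pharmaceuticals. Treated urine will probably show a larger fall, because biological treatment has consumed the fatty acids and left a more adsorbable mixture. Adsorbent-free batches cannot separate these contributions.

I should keep the batch design but measure each compound by LC-MS/MS, with labelled internal standards or matrix-matched calibration, and compare the doses needed for 90% removal.

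As planned, the curves will probably favour treated urine, but they cannot tell me how pharmaceutical removal compares in the two urines.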